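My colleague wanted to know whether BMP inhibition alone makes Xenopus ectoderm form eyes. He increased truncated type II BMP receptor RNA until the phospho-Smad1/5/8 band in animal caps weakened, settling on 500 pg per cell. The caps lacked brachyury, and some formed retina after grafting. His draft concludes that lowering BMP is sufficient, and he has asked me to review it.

The conclusion needs a phospho-Smad2 measurement. At this dose, the receptor may leave about half of BMP signaling while removing most Activin/Nodal signaling, a combination that favors retina. Absent brachyury offers no reassurance, since Smad2 inhibition also lowers it. Not every lab sees the same behavior, so he should test his own embryos.

I recommend halving the dose stepwise to about 30 pg, with uninjected siblings and a 100 µM SB431542 control. At stage 15, he should blot 20–75 µg of protein, protected with phosphatase inhibitors, for both phospho-Smads and their totals. Each phospho signal is normalized to loading and then divided by the sibling value, ideally in three clutches.

The grafts should be repeated, with and without SB431542, at the most effective dose that spares phospho-Smad2. He may find none, and must then replace the reagent or claim dual inhibition.

Any proposed human application requires testing with and without Activin/Nodal inhibition, because maintaining both blocks can suppress eye-field genes in adherent embryonic stem cells.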